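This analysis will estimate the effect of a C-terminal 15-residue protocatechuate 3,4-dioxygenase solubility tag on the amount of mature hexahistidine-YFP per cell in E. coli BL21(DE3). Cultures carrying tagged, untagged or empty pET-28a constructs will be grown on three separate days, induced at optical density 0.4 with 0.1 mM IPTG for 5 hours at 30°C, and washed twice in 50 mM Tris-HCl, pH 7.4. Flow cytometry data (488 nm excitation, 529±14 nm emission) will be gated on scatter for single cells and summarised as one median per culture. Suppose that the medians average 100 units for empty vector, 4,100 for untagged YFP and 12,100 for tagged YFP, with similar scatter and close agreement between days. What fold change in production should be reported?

Let's start with what each median contains, which is YFP fluorescence plus background from the cell and instrument. The empty vector puts that background at 100 units, so we have 4,000 units from untagged YFP and 12,000 from tagged YFP. To turn their ratio into a ratio of amounts, we need each mature molecule to give about the same signal in both strains.

Could the peptide shift the spectrum and change how much light gets through our filter? We would need a threefold gain per molecule to explain the whole result. The chromophore is buried inside the barrel, while these 15 residues hang from the flexible C-terminus outside it, where fusions rarely alter the spectrum appreciably. Our window, 515 to 543 nm, also already covers YFP's emission peak near 527 nm. A shift of a few nanometres would change collection by perhaps 10% as a rough estimate, and no shift could triple it, because we already capture roughly half the emission band.

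We should also ask whether we are comparing like cells. Larger cells or clumps would give more light per event, but we have gated on single cells and the scatter is similar. YFP responds to pH and chloride, but both strains receive the same buffer, so any quenching should largely cancel.

Finally, we might worry that misfolded or immature YFP is invisible. That would matter if we wanted total protein synthesised, but our target is mature YFP per cell. If the tag helps more protein fold and become fluorescent, that is part of the effect we set out to measure.

So we write (12,100 − 100)/(4,100 − 100) = 3.0, and report that the tag gives about threefold as much mature YFP per cell under these induction conditions, based on background-subtracted median fluorescence.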